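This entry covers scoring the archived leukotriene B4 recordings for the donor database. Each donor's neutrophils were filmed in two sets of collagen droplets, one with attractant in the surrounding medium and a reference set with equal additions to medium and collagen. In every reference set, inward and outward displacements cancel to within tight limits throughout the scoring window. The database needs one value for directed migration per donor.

1. Subtract reference outward velocity from test outward velocity, each calculated as mean change in distance from the droplet center per minute. This isolates directed movement.
2. Record the reference value beside the score, because it justifies the subtraction. When reference cells drift outward, perhaps through attractant binding to collagen, subtracting can remove real chemotaxis. These references show no drift, so that concern does not apply.
3. Enter the difference without further correction, noting the frame interval and scoring window so that donors are compared on equal terms.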